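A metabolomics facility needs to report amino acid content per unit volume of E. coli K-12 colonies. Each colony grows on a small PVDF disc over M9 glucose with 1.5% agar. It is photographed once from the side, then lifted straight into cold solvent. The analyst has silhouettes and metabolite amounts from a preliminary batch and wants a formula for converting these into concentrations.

The usual calculation rotates the silhouette about its vertical axis, which wrongly takes a circular footprint for granted. Even over hard agar, flagellated cells can travel across a filter and build lopsided colonies.

To see the consequence, slice the colony horizontally. If its visible width at height z is w(z), circular slices give

V = (π/4) ∫ w(z)² dz.

Suppose a slice is actually elliptical, with unseen depth b. Its true area is πwb/4, so the estimate is off by a factor of w/b. That factor changes with each colony and viewing direction, and the error passes into the concentration, c = n/V, where n is the amount extracted. One photograph cannot correct it.

Make w equal b by growing the next batch from a ΔfliC parent. Lacking flagellin, it forms consistent, axially symmetric mounds with its adhesin genes still present. Use it for every condition, harvest at matched ages, and then apply the integral.

How much scatter this removes has not been quantified. Check overhead outlines and several side views at 24 hours first. Choose another way to measure volume if motility is itself under study.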